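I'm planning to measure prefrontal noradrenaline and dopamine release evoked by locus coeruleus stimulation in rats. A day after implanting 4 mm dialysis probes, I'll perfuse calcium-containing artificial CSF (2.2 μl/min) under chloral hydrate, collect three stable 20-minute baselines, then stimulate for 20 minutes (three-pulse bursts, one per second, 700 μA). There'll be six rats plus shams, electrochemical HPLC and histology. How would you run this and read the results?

I'm comparing each rat with its own baseline, so probe recovery should largely cancel. Dopamine leaking from damaged tissue wouldn't cancel in that ratio, but steady leakage would shrink the percentage rise rather than create one. After a day's recovery, with calcium present and stable baselines, I expect it to be minor. Tetrodotoxin in the perfusate could confirm that.

Shams cover anaesthetic drift, provided they have electrodes and matched dosing, but they don't cover current spread. At 700 μA I may recruit neighbouring tissue, and the locus coeruleus can itself influence ventral tegmental neurons. That limits claims about the dopamine's source, though the rise would still be real.

I'd run it as planned, holding temperature and anaesthetic depth steady, correcting for tubing delay, and collecting the 44 μl fractions into chilled acid. I'd add three or four recovery fractions, verify both placements, and compare percentage-of-baseline time courses with shams. I expect both amines to rise during stimulation, possibly into the next fraction, and then decline. I'd read that as a stimulation-evoked increase in extracellular noradrenaline and dopamine, without claiming that both came from the same terminals.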